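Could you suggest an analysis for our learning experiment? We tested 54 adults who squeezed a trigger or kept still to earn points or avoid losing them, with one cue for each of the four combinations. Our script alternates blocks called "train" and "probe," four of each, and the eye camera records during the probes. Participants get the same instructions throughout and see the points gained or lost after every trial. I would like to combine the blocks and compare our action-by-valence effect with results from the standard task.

A hasty report might discount your probe scores as inflated, and so discard half of a perfectly usable dataset. That worry belongs to probes that conceal outcomes, where reduced responding to loss cues can raise Pavlovian bias even as accuracy improves. Your participants saw their points on every trial. The block labels only tell the camera when to record, so combine the blocks as you intended.

Start with a table of proportion correct by person, cue and block. Fit a mixed model with action, valence, centered block number and their interactions, allowing participant intercepts and whichever slopes the data support. Assign +0.5 to keeping still and to loss cues, and −0.5 to squeezing and to reward cues.

The action × valence coefficient then estimates the win-cue advantage on squeeze trials plus the loss-cue advantage on still trials. Present it with its confidence interval and the four learning curves. You can compare it with other full-feedback results, after the usual checks on outcome reliability, stakes and task length.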